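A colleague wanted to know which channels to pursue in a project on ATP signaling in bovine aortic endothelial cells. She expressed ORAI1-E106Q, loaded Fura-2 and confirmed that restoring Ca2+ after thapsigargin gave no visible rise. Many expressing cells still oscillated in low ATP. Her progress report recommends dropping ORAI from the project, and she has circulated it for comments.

The recommendation is premature, because nothing here shows that entry reached zero. Influx too weak to register in an add-back may replace the Ca2+ lost between spikes. That is the likely reason E106Q only partly inhibits carbachol oscillations in HEK293 cells, although the influx is inferred rather than measured. The same mutant largely stops them in HSG salivary cells, so endothelium needs its own test.

She should adjust ATP until most controls oscillate, then record control cells, mutant cells and a Gd3+-blocked reference together in 2 mM Ca2+. A starting dose is 5 µM Gd3+, checked in her cells against Ca2+-free buffer. The decisive step is to apply that dose to mutant cells that are still spiking. If they stop, residual entry was probably supporting them, and ORAI remains a candidate, although Gd3+ alone does not identify the channel.

She should report oscillating, plateau and nonresponding fractions for each coverslip, along with frequency among oscillators. Reduced entry can turn plateaus into oscillations, so the oscillating fraction alone could hide real inhibition.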